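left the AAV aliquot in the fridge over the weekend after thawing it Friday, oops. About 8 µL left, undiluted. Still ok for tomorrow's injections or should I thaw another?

Yes, use it. AAV is stable at 4 °C for at least a week or two, so an undiluted aliquot should lose little or nothing over a weekend. The fridge is where you'd want it anyway, since refreezing would have added another freeze-thaw cycle.

For tomorrow:

- Keep it in the fridge overnight and on ice during the injections.
- Flick it gently and spin briefly before opening, because condensation on the lid can be a fair share of 8 µL. Don't vortex it.
- Check that the volume covers all your animals, plus about 2 µL for loading losses.
- If you need to dilute it, do that just before use in a low-binding tube, ideally with sterile PBS containing 0.001% Pluronic F-68 to limit sticking to plastic.

I'd only thaw another if this one looks cloudy, has visibly dried down or won't cover the session. If you need a second for volume, use the same lot and pool the two before starting, so that every animal gets the same material.

Write Friday's date on the tube and in your injection log, and keep any leftovers at 4 °C to use within about two weeks of thawing.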